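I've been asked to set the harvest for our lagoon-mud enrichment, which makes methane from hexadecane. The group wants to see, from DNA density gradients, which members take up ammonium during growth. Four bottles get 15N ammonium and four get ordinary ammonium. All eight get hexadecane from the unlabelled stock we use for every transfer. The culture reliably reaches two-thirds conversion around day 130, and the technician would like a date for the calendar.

Normally I'd harvest everything on the day the old curve suggests, which can fail when one treatment grows on uniformly 13C-labelled hexadecane. Those bottles may fall many weeks behind, and I'd then have to match by conversion or spread their harvests later.

Here, though, the label is in the ammonium. Every bottle eats the same ordinary alkane that produced our records, so that reason for a delay is absent. I'll put all eight down for day 130, take the routine methane reading, and keep the benefit of four same-day replicates.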